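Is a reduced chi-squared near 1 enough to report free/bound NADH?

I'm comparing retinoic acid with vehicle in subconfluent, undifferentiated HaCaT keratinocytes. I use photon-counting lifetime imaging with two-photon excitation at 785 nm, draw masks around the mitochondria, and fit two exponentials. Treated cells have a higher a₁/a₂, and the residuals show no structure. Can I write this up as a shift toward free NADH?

Not yet, because a decrease in keratin could produce the same result. Keratin is plentiful even before keratinocytes differentiate, and it emits where NADH does. Its lifetime is near 1.5 ns, so it inflates a₂ while leaving chi-squared looking fine. Your masks will include filaments overlapping the mitochondria, and an extra exponential is unlikely to separate them.

The main fix is to repeat the comparison at 720–750 nm, detecting around 450–470 nm. At 785 nm, you are already where interference rises rapidly.

To choose the setting, record a 725–810 nm series on NADH and keratin solutions, separately and mixed, then on HaCaT cells and fibroblasts. If only the HaCaT cultures lengthen toward 1.5 ns, suspect keratin and stay below the upturn.

Retinoids can change keratin expression, so run a western blot on both groups. If you can, also compare keratin 5 or 14 siRNA with non-targeting siRNA. Shorter lifetimes would flag residual interference, but knockdown may affect metabolism too, so don't derive a correction from it.

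In the paper, compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), acknowledge that it includes keratin, and give a₁/a₂ only as an apparent ratio.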